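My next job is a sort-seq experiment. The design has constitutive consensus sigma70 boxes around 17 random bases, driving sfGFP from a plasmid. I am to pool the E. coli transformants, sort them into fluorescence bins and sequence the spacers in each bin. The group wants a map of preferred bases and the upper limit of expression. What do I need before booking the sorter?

Every read will come from a cell that took up a plasmid and grew, so cloning filters the pool before the sorter does. With mVenus on p15A, most clones of this design carry the extended −10 motif, against one in sixteen by chance. Bright and dim clones are both enriched, so my ratios between bins would miss it. I need to check our sfGFP vector.

I'll clone the same pool without boxes, plus a 15 bp spacer library, using matched DNA amounts and competent cells. I'll count colonies before pooling, sequence all three unsorted pools, and compare motif frequencies at each position with each other and with chance. A weaker ribosome binding site isn't protection I can count on.

If yield and composition match, I'll analyze the bins normally. Skew without a promoter points to synthesis or cloning bias, and low yield alone means repeating the assembly. If only the main library is skewed, whatever its yield, I'll label the map as describing selected clones and give the top expression as a lower bound.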